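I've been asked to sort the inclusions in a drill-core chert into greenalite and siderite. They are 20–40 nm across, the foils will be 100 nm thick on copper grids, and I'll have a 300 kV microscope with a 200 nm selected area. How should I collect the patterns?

Each target is much thinner than the crystal around it. A host like that dominates the pattern and also rediffracts the target's beams, adding spots that subtraction won't remove. Here even a nanobeam would cross quartz, and I could misassign grains from false spacings. Keeping the dose low would just preserve the interference.

What helps is an unexplained observation: at this voltage, quartz loses its crystallinity before either mineral does. I'll photograph textures first and practise on an expendable grain. After an initial pattern, I'll irradiate the entire selected area, condensing gradually if needed but never fully, until a halo near 4 Å replaces the quartz spots. Then I'll record the patterns for indexing, checking that the mineral spots haven't moved. Siderite should give 3.59, 2.79, 2.35 and 1.73 Å. I'll call a plate greenalite only if, edge-on, it shows the roughly 23 Å superlattice alongside 7.2 Å basal planes.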